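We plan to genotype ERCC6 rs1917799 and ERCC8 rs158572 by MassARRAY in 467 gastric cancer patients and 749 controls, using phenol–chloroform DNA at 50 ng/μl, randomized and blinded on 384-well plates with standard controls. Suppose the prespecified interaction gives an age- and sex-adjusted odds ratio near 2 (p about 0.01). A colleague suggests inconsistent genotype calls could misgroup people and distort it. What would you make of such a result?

It helps to follow one participant's DNA through the assay. It is extracted, waits in storage, and is then amplified, extended by a base at the SNP and weighed. Its germline sequence stays the same throughout, and the short amplicons tolerate some fragmentation. Residual phenol or salt could weaken amplification or clutter the spectrum, but that usually produces a missing call. Occasionally one allele drops out and a heterozygote is read as a homozygote.

For your colleague's concern to explain the result, those mistakes would have to be frequent and depend on both disease status and the other genotype. On randomized, blinded plates, a patient's DNA meets the same reagents, waits and calling rules as a control's. MassARRAY errors are typically below roughly 1%, which means a handful to a dozen people per SNP among your 1,216. Errors scattered like that generally weaken an interaction slightly and are very unlikely to create a twofold one.

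Randomization wouldn't erase differences acquired before plating, such as poorer storage of patient samples. However, damage severe enough to matter should show up as unequal call rates or smeared clusters, and nothing you describe suggests it.

I would take the result as reasonable evidence of a statistical interaction between the two variants in gastric cancer risk, with miscalling an unlikely explanation. If 2 is the product-term odds ratio, the joint effect is about twice what multiplying the separate effects predicts. Your p value implies a 95% interval of roughly 1.2 to 3.4, so the size is uncertain, and the association alone doesn't establish a repair mechanism.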